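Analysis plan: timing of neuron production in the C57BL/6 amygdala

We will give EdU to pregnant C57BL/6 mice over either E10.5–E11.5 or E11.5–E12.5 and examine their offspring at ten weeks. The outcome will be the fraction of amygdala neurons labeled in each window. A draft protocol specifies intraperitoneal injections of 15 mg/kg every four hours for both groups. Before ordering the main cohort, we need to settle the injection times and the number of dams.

**Rationale.** Each schedule will be chosen around offspring survival. The draft aims to miss no dividing cells, but it could leave us without ten-week-old animals. In ICR mice, six EdU injections four hours apart over E10.5–E11.5 let somewhat more than half the pups reach adulthood. Frequent injections one day later, probably on that same schedule, leave almost all stillborn or abandoned, and the loss may not show until delivery about a week afterward. Four injections of 15 mg/kg, six hours apart, do yield ICR adults at the later stage. C57BL/6 mice may differ in tolerance, so a pilot will come first.

**Step 1. Stage the pregnancies.** Noon on the day of the mating plug will count as E0.5. Each dam will be used for only one window.

**Step 2. Set the candidate schedule.** We will start with four intraperitoneal injections of 15 mg/kg, six hours apart. Giving fewer injections at an unchanged dose reduces both drug exposure and handling.

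**Step 3. Randomize.** For each window, a few dams will be assigned at random to this schedule or to no injections. They will be pregnant concurrently and receive the same care, so that batch or husbandry differences are not mistaken for an effect of treatment.

**Step 4. Compare yields.** For each arm, we will divide total pups weaned by the number of pregnant dams. Dams that lose their whole litter will stay in the denominator.

**Step 5. Adjust each window separately.** If injected dams wean too few pups relative to controls for our needs, we will revise that schedule and check it again. A good result on the earlier day will not approve the later one.

**Step 6. Analyze the main cohort.** We will report labeled neurons divided by neurons counted, alongside the schedule, without assuming that every neuron born in the window was marked.

The main order will be placed once the pilot is weaned, with dam numbers based on each window's yield.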